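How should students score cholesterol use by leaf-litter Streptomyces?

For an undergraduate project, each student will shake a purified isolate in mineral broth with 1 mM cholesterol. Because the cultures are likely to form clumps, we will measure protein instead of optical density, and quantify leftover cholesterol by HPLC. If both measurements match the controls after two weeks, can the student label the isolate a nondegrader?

That label would be premature. In aerobic actinobacteria, cholesterol metabolism sometimes appears only when the broth includes a carrier. One strain needs tyloxapol, another needs methyl-β-cyclodextrin, and another does fine with either or without help. The explanation for this variety is still open. Treat it as a possibility in your Streptomyces too.

Have students with negative cultures set up two more broths, one containing 0.5–1.5% methyl-β-cyclodextrin and one containing 0.05–0.5% tyloxapol. These are trial ranges, so use less if the isolate grows badly with the carrier on its usual food. If both broths fail, add a second organic substrate to all three recipes and try again.

Each recipe needs duplicates, a flask without cells and a flask without cholesterol. Extract the clumps along with the broth so that trapped sterol gets counted.

Award "growth" for cholesterol loss with protein above the cholesterol-free control and no second substrate. Award "metabolism" for other controlled losses. If every attempt fails, have the student write "not detected" and list what was tried.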